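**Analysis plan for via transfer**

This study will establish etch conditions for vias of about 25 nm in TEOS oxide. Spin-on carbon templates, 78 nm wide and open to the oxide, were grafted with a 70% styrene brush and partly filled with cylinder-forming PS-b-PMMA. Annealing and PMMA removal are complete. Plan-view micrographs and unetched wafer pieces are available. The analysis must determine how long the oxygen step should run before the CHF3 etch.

Vias that appear open from above can end on tens of nanometers of PS. The brush may make carbon walls PS-wetting yet leave TEOS PMMA-wetting, so the floor acquires its own PMMA coating, whose attached PS blocks plug the via. Timing for the brush alone would then fall far short.

Because residue varies with processing, we will measure it in TEM cross sections. Directional oxygen etch time will equal that thickness divided by the in-hole rate, plus overetch, provided sufficient mask remains. We will verify the oxide openings after stripping.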